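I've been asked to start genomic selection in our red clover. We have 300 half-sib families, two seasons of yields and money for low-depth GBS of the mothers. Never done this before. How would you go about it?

I'd train a GBLUP model on the mothers' genotypes and their progeny's yields, then use it to select seedlings. Assuming your clover is diploid:

1. Analyse the trials first, adjusting for site, season and field position. Get family means and heritability, since weak phenotypes limit everything else. Keep second-year yield separate too, as it reflects persistence.
2. Pilot GBS on about 24 mothers. PstI with MspI at 1 to 2 million reads each is a reasonable start. Include duplicates and store spare leaf.
3. Align to a chromosome-scale red clover reference. Keep read counts and SNPs with minor allele frequency above 0.05 and up to 50% missing.
4. Build relationships with KGD, because ordinary calls miss heterozygotes at low depth. Fit the model in rrBLUP, or sommer if uneven replication needs weighting.
5. Run repeated fivefold cross-validation. Correlations of 0.2 to 0.4 with family means would be useful.
6. Genotype seedlings from the best 20 to 30 families, intercross about 40 with a cap per family, and trial their progeny to update the model.

Reserve money for those seedlings, since selection within families provides much of the extra gain. If mothers have died, pool equal amounts of leaf from 30 to 40 offspring each and analyse them as allele frequencies. If prediction is poor, select on family means while adding another trial site.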